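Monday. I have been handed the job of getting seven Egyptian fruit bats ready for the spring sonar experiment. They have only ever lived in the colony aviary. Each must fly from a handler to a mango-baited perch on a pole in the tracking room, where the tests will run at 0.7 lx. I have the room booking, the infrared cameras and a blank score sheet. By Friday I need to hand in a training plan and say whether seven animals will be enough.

My first instinct is to use 0.7 lx throughout, since they are nocturnal and echolocate. But these animals do not know the room, and being able to reach a familiar perch in the gloom does not mean they can learn it there. They are very visual bats. Probably they take in the layout by eye, beyond sonar range, and later fly it from memory. If I start dim, I could spend a hundred trials per bat and have few or none qualify. So I should settle the lighting before asking for more animals.

I will start at about 28 lx. The pole goes in its final position, which I will mark precisely, and mango goes in inaccessible mesh pots around the room as a smell control. The bats can fly freely until they discover the reward.

Next I will do releases, still lit, from changing positions, with three minutes of rest after landings. Each bat needs 80% success two days running.

After that I will lower the light to 0.7 lx, touch nothing else, and require the same score again before any testing. I cannot promise a date, because each bat sets its own pace and transfer may be slower without plenty of lit practice. For a bat that stalls, I will try more lit sessions or gradual dimming, both untested.

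The score sheet needs two columns, one for all successful landings and one for direct ones. I expect roughly 80% success in dim light with extra circling, so the first column decides who passes.

Will they be sensing the perch or remembering it? I can move it 15 cm on one mid-session trial a day at most and look for flights or clicks aimed at my mark.

The basis for all this is thin, so I will watch the individual learning curves. I must also confirm that nobody wants to study learning without vision, which would rule this plan out. Even 0.7 lx may leave them some sight.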